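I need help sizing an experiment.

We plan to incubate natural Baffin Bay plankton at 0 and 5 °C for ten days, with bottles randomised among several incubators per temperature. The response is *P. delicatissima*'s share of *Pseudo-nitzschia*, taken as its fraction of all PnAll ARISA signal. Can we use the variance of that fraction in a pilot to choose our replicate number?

Incubator effects are the usual objection, but your replicated incubators allow for them.

What catches my eye is that one indicator defines the whole group under every condition. Indicators can take in additional members when circumstances change. In yeast meiosis, Cdc14 release normally identifies cells separating their chromosomes, yet in some mutants it also flags earlier cells, for unknown reasons.

Only the logic carries over, but your total could similarly include outsiders. If warming reduces them, *P. delicatissima* will seem to gain on its relatives without doing so. Extra bottles would only make that error more precise.

In Arctic samples, PnAll amplifies *Fragilariopsis oceanica*, which favours cold water and appears at 190 bp. If it supplies 40% of the signal, a true half share reads as 30%. Classify the pilot peaks first, excluding that one and holding unidentified peaks apart as possible other genera. Divide the 168 bp *P. delicatissima* signal by confirmed *Pseudo-nitzschia* signal only, and choose your replicate number from the variance of that corrected fraction.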